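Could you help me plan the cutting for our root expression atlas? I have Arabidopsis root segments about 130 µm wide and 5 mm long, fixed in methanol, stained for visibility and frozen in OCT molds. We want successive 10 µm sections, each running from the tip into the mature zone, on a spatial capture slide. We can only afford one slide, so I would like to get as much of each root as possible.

Move each root onto OCT that the cryostat has already planed. A root frozen just 1.5° off level gives no full-length sections, however well you align its block.

Plane a blank bed on the chuck, lock the head, and mark the chuck's position. Strip the cold root of old OCT, lay it in contact from tip to base, and freeze it under a little chilled OCT without melting the bed. Retract, remount identically, equilibrate and cut.

I cannot vouch for root RNA after this, so compare its integrity in moved and unmoved spares first.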